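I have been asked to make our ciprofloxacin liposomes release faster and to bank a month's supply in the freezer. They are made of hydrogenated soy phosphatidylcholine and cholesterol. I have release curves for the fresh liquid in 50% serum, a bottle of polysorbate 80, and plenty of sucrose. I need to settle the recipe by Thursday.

Ordinarily I would tune the liquid and trust sucrose to preserve it, but polysorbate 80 agglomerates these liposomes on freezing despite sucrose. I will test-freeze polysorbate 20 or Brij 30 instead, alongside unfrozen and surfactant-free frozen controls, measuring free drug at thaw separately from later release. Even these compatible surfactants mainly add a burst. Freezing crystallizes the trapped drug, so I expect the remainder to leave at roughly half the unfrozen rate. If we need faster release throughout, I must skip freezing and use 0.2–0.4% polysorbate 20 under hypotonic conditions.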